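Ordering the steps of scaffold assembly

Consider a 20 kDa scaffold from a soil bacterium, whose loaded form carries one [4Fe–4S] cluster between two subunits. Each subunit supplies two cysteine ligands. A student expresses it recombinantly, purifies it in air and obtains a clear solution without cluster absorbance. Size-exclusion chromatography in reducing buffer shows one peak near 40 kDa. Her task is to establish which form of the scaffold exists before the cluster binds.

The customary approach equates the colorless preparation with apoprotein and reads its size from the column. However, protein without cluster may still contain metal. Zinc acquired during growth or purification is colorless and can bridge the ligand cysteines even in reductant. An entire preparation can thus be dimeric although the apoprotein is a monomer. Five steps resolve the matter.

First, and most importantly, remove the metals. Incubate overnight at room temperature with 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. A short EDTA exposure cannot be assumed equivalent.

Second, chromatograph treated and untreated portions at the same concentration on one calibrated column, using degassed, reducing buffer. Movement to the monomer position implicates a metal bridge.

Third, substitute alanine for the bridging cysteines and confirm folding by circular dichroism or NMR. A mutant that is monomeric with and without treatment places the bridge at those residues. Any second cluster site should be deleted separately.

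Fourth, remove the chelator and incubate the monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and repeat the sizing. Cluster-driven assembly yields colored dimer, while unloaded monomer stays colorless and the mutant stays monomeric. Conversion of only about half is reasonable.

Fifth, determine iron and acid-labile sulfide promptly, since bridging clusters can decay within hours even without oxygen. Provided only dimers carry cluster, clusters per dimer equal R/(4f), where R is bulk iron per two subunits and f is the fraction of protein in dimers. Subtract clusters at other sites to obtain bridging occupancy.

Agreement supports an apo monomer that dimerizes on loading, and transfer experiments should then use stripped protein. A dimer that resists both mutation and verified metal removal probably has a true interface, as many do.

The supporting evidence is narrow, and the metal is inferred. Elemental analysis before and after chelation tests that inference, although partner proteins may still alter the state in cells.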